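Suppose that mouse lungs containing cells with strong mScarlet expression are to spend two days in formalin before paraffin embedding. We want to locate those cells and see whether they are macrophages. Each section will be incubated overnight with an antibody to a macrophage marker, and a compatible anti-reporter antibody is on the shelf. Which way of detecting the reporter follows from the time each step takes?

Include the anti-reporter antibody from the start. Strong reporters can remain fluorescent in paraffin-embedded lung, although labs differ and each setup needs checking against a stain. Assuming the signal survives, the time saved by direct imaging equals the time with the reporter antibody minus the time without it. When the reporter is the only target, that difference is about one night. Here the macrophage marker takes that night anyway, and both antibodies share it, so the difference is nearly zero. Stain for both together, alongside a reporter-negative control.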